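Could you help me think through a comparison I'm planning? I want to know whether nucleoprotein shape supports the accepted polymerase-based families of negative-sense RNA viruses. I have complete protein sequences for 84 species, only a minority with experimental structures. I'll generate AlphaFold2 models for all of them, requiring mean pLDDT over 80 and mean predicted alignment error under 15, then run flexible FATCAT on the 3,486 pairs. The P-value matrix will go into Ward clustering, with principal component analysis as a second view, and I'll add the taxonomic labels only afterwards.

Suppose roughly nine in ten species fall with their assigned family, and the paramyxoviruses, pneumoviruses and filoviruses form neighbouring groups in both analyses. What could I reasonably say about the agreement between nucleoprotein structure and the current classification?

Let's start with what a nucleoprotein experiences. It is made, often held by a chaperone, then closes around RNA and locks arms with its neighbours. Its lobes shift and its tails move throughout. AlphaFold2 gives us one pose without those partners, so could we be clustering open and closed states instead of families? For that to happen, the pose differences would have to outweigh differences in the fold itself. But the cores of the lobes persist through these transitions, flexible FATCAT allows twists between rigid segments, and our confidence filters limit badly defined models. Mobile arms might misplace a few species, but they are unlikely to manufacture ninety percent agreement.

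Next we follow the molecule into the computer, where its shape is inferred from its sequence, its homologues and what the predictor learned from solved structures. Could relatives look alike simply because they were modelled from similar information? That may tighten the families somewhat, so we cannot call this evidence independent of sequence. Still, confident models generally get the fold right, and neither the polymerase sequences nor the family labels enter our comparison. The available experimental structures give us a useful check.

Finally, the molecule becomes a row of P-values. These measure the significance of similarity, and they bunch near zero for close relatives, so we shouldn't read Ward branch lengths as evolutionary distances. The principal components use the same matrix, making them a second view of the same evidence. Neither point undoes the broad grouping.

We can reasonably say that predicted nucleoprotein structure largely agrees with the polymerase-based families, providing support from a different protein. The proximity of paramyxoviruses, pneumoviruses and filoviruses fits their accepted relationship within Mononegavirales, although it doesn't establish their branching order. We would inspect the remaining tenth for model quality, alignment coverage and sparse family sampling before suggesting any reclassification.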